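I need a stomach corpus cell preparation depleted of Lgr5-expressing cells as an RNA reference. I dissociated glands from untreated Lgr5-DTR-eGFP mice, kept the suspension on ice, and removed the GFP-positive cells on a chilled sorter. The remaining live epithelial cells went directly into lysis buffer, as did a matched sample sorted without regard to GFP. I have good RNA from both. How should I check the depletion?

Most people would compare Lgr5 by qPCR, and that is the right choice here.

That assay can mislead when chief cells are killed over several days in a living Lgr5-DTR mouse. Stromal R-spondin 3 rises, and survivors apparently make enough Lgr5 to hide the loss, so ablation must be judged by staining for gastric intrinsic factor. Reports of that effect are mixed, and you would need to check it against cell counts if you moved to dosing animals. Your cells came from untreated mice and were separated cold, then lysed immediately. They had no opportunity to mount that response.

1. Reverse transcribe equal amounts of RNA, including controls without reverse transcriptase.
2. Measure Lgr5 and stable reference genes, confirming that Lgr5 in the undepleted sample is well above the detection limit.
3. Calculate ΔCt as Lgr5 Ct minus reference Ct, then ΔΔCt as depleted minus undepleted.
4. With efficiencies near 100%, report the relative expression remaining as 2^(−ΔΔCt).

A large fall supports successful depletion. If expression is unchanged, revisit your GFP gate and sort purity.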